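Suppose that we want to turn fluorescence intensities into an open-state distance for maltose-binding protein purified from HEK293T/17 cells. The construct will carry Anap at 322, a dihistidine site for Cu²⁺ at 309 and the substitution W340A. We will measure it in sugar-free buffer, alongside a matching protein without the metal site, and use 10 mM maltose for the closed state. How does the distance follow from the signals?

Copper multiplies the control's fluorescence by a nonspecific factor, b. With the metal site filled, transfer makes the test protein's factor a = b(1 − E). Hence E = 1 − a/b. Since E = 1/[1 + (r/R₀)⁶], where R₀ is the Förster distance, r = R₀[a/(b − a)]^(1/6).

Assigning this distance needs care with a wild-type pocket, because such protein from these cells can read closed however well it is washed. Our construct carries W340A, which gives open distances without sugar and closes at 10 mM maltose. We therefore report the sugar-free result as the open distance.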